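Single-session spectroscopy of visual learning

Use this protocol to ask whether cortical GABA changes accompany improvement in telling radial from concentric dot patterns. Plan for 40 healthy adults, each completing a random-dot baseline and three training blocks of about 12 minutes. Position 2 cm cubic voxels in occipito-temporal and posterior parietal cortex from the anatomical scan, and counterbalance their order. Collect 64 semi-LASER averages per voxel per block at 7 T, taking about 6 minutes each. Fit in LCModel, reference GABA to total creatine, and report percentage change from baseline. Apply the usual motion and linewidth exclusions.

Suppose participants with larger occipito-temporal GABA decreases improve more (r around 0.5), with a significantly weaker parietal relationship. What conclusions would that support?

Because the measurement is a ratio, first consider whether creatine could be moving instead of GABA. Neural activity can shift phosphocreatine towards creatine, but total creatine counts both, so that exchange leaves the sum unchanged. The pool itself turns over at roughly a couple of percent per day, far too slowly to alter within an hour of training. Activation can slightly narrow its peak, but the fit accommodates linewidth, and the baseline also involves viewing dots. To generate this result, creatine would have to rise appreciably, mainly in one region, and most in the people who learned best. Any residual variation, roughly a percent or two, is small beside the variation in GABA estimates. The ratio can reasonably be read as GABA.

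Next consider the strength of the association. With 40 participants, a correlation of 0.5 has a 95% confidence interval of roughly 0.2 to 0.7. It is good evidence of a relationship, accounting for about a quarter of the variation in improvement, although its size is imprecise. The significantly weaker parietal relationship is the appropriate test of a regional difference and argues against a brain-wide influence such as general arousal. Counterbalancing keeps acquisition order from favouring either voxel.

Spectroscopy measures the whole GABA pool in 8 ml of tissue, so it does not isolate synaptic inhibition. Since GABA was observed without being manipulated, the design also leaves open whether its decline drives learning or follows from it.

The result would support the conclusion that occipito-temporal GABA decreases track how much people improve at this discrimination within a single session, and do so more closely than posterior parietal changes. That is consistent with reduced local inhibition contributing to visual learning.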